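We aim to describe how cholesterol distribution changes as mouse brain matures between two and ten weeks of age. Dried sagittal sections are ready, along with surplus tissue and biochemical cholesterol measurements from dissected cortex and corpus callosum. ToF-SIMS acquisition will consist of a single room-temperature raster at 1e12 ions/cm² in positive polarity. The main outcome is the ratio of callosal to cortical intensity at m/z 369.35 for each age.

Because cortex supplies the denominator, reliable grey-matter detection will govern beam selection. Water clusters will be the default, as they show cholesterol in both regions and appear less affected by the matrix.

Choosing 70 keV Ar/CO2 to minimise fragmentation could push the denominator towards background. Preserving molecules does little good if few are ejected and ionised, and 40 keV C60 yields more of this ion despite being harsher. C60 will not be the default either, since it nearly misses grey matter on some setups.

Water cluster size will follow n = E / (0.20 eV/u × 18 u), giving roughly 20,000 when E is 70,000 eV.

Support for these preferences is limited, so we will verify them on surplus tissue from the youngest and oldest animals. With dose held equal across beams, we will calculate counts / (dose × area) and average five sites per region.

A beam will be accepted if cortex is clearly detected and its regional ratio reasonably tracks the biochemical one. Beam and polarity will then stay fixed for all ages.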